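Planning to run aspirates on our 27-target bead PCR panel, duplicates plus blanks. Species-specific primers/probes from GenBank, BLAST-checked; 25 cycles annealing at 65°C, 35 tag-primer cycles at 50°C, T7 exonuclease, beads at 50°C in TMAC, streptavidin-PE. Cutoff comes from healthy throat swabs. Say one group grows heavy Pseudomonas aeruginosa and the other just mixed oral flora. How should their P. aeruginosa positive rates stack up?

A bead only lights up after two separate sequence checks. The species-specific primers must first make a product at 65°C, and the labelled strand left after exonuclease digestion must then match that bead's probe in TMAC. The 50°C tag cycles simply amplify what has already acquired tags.

Could oral flora or a related pseudomonad get through, given all those cycles? It would need a close match at both primer sites and the probe, which is unlikely with BLAST-checked sequences. The streptococci, Neisseria and anaerobes that dominate oral flora are distant from P. aeruginosa, and its close relatives are rarely abundant there. Your healthy throat swabs also carry much the same flora, so that background is already built into the cutoff.

The heavy-growth group should therefore be positive in all or nearly all cases, with signals well above the cutoff, while the oral-flora group should be mostly negative. An occasional positive there wouldn't be surprising, since PCR can detect small numbers or antibiotic-damaged cells that culture misses.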